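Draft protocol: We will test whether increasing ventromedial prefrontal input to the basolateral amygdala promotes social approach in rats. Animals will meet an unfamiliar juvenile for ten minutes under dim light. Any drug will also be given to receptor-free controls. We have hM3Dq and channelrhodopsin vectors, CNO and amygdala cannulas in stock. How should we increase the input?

Comments: Off-target effects of CNO are the usual objection, but your receptor-free controls will reveal those.

Your supplies invite a different risk, which is taking an activator of cell bodies and applying it at terminals. Signaling can have opposite consequences in different parts of one cell, because the available targets differ.

With hM3Dq on these particular terminals, CNO can reduce evoked transmission in slices by about a third. You might then attribute a social change to more input when there was less. The effect is unexplained and thinly documented, and other groups' results are mixed, so let a measurement choose the method.

1. Express channelrhodopsin with and without hM3Dq in pilot rats for about six weeks.
2. In amygdala slices, record light-evoked currents of about 100 pA at −70 mV in picrotoxin.
3. After five stable minutes, apply 10 μM CNO. Compare the final five minutes with baseline by a two-sided test, and confirm that controls are unchanged.
4. Adopt local CNO only if the currents increase. Otherwise, validate optical terminal stimulation or activation of retrogradely targeted cell bodies, allowing for recruitment of collaterals.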